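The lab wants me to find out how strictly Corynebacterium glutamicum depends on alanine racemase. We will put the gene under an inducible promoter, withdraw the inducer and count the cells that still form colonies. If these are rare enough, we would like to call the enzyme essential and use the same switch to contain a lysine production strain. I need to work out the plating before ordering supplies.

One set of LB plates would only tell me how strict the requirement is on LB. In certain E. coli engineered to need wall precursors, growth without D-alanine is some ten times more frequent on LFL agar, made from brain-heart infusion, sucrose and magnesium. A deletion that plainly tightens such a strain on LB can lose its clear edge there. Corynebacterium has a very different envelope and may behave differently, so I should order ingredients for both and find out.

The LFL comes in two halves, autoclaved apart and mixed in equal amounts. One is brain-heart infusion at 75.2 g/L with agar at 20 g/L. The other is sucrose at 200 g/L with MgSO4 at 10 mM. I'll pour each medium with and without inducer, leaving D-alanine out of the selective plates.

Next I'll grow several independent induced cultures to stationary phase and wash them. I'll plate known amounts on all four plate types at 30°C, which suits this organism, and recount until there are no new colonies.

Leftover enzyme might support some growth, so a colony isn't yet an escapee. I'll streak several onto fresh plates of the same medium, with and without inducer, and leave them long enough for slow growers. Those that come back without inducer count. Those that come back only with it get excluded.

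For each medium, I'll divide the confirmed uninduced count by the induced count after correcting both for dilution. If I see none among N viable cells plated, I'll state a 95% ceiling of 3/N.

Confirmed colonies would show escape from my switch, but I would need to rule out restored expression before calling the enzyme dispensable. My report will name both media and use the higher confirmed frequency for containment. The switch goes into the lysine strain only after I have tested persistence in spent production broth.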